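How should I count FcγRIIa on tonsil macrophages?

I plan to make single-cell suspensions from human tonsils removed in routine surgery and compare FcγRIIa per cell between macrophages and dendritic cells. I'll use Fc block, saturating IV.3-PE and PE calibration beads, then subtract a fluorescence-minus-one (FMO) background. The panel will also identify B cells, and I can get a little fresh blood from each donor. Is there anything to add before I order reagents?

Add unlabeled 2B6 N297Q, an FcγRIIb blocker. In healthy blood, saturating IV.3 also binds FcγRIIb on B cells, so it can inflate FcγRIIa counts on cells carrying both receptors. An FMO contains no IV.3 and cannot correct this. The size of the effect in tissue cells isn't established, but allow for it in tonsil.

After Fc block on ice, give the cells 2B6 at 10 µg/mL for about 15 minutes. Then add IV.3, without washing, for about 20 minutes. The timings and skipped wash are starting points. Keep IV.3 saturating, since diluting it undercounts FcγRIIa.

Labs get differing results, so run duplicate Fc-blocked tubes of IV.3 alone, 2B6 then IV.3, and FMO on your first tonsil and its matching blood. If blocked B cells remain above FMO, titrate 2B6 and look for other background. If blood classical monocytes dim markedly, check the blocker's dose and specificity.

Put 2B6 in every FcγRIIa tube, and drop it only if both tonsil populations are unaffected across several donors with your IV.3 lot.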